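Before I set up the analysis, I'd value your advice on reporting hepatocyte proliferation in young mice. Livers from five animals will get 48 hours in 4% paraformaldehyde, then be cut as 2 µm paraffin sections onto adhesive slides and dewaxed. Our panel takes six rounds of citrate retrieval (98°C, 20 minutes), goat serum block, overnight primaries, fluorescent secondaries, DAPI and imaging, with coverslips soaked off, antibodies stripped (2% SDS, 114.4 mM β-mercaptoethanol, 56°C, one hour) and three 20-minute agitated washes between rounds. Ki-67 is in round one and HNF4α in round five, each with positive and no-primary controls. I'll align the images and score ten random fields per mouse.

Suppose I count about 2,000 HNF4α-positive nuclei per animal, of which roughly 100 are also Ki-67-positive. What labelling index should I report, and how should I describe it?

Your index depends on recognising the same nucleus four rounds apart, so I would first consider what heat, SDS, agitation and coverslip removal do to the section. They can lift or distort tissue, and a shift of several micrometres that alignment could not correct would misassign nuclei. However, well-fixed liver is cohesive, thin sections hold well on adhesive slides, and soaking off coverslips avoids most shear. Any damage should be local and visible in the DAPI images. Losing a patch also removes positive and negative nuclei together, so excluding it should barely alter the ratio.

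The stripping mixture could leave antibody behind or erode antigens. Residual Ki-67 signal would matter because both markers are nuclear, and proliferating non-parenchymal cells could then appear HNF4α-positive. But four rounds of reduction, detergent and retrieval separate the two stains, making appreciable carryover unlikely, and a no-primary round on previously stained tissue would expose it. Your washes and subsequent retrieval should also clear the SDS and mercaptoethanol before fresh antibody arrives. Ki-67 is recorded before any stripping, while fixed HNF4α should tolerate it. Even some fading would bias the index only if it preferentially removed cycling or resting nuclei.

Report a hepatocyte Ki-67 labelling index of about 5%, defined as double-positive nuclei divided by all HNF4α-positive nuclei in tissue aligned across both rounds. Calculate it for each mouse, then give the mean and standard deviation for the five animals, along with their age. You could write, “Approximately 5% of HNF4α-positive hepatocyte nuclei were Ki-67-positive, with about 2,000 nuclei scored in ten random fields per mouse.” Keep the unit as nuclei, since some hepatocytes are binucleate, and describe it as cell-cycle activity, since Ki-67 does not measure completed divisions.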